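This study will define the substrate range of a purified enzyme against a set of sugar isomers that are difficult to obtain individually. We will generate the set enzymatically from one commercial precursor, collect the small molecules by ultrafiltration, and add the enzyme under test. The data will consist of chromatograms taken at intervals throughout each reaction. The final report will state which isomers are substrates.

Before scoring any isomer, we will challenge each filtrate with fresh precursor, without test enzyme, for the full assay duration. Any batch that isomerises it will be cleaned by another method and challenged again. Filtration can leave enough of the generating enzyme for consumption of one isomer to deplete them all, so peak loss alone will not count.

Acceptance will require an identified, corresponding product in a reaction shown to be free of interconversion. Where products form but that condition is unmet, we will conclude only that at least one isomer reacts.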